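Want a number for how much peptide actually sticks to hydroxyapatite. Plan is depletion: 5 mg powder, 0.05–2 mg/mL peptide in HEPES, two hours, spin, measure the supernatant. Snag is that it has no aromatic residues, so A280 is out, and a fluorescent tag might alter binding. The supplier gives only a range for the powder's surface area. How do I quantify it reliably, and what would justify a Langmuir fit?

Keep the depletion design and measure the unlabelled peptide by reversed-phase HPLC at 214 nm, where the backbone absorbs. The column separates it from HEPES, which interferes with direct readings at that wavelength. Make standards in buffer that has been incubated with powder and spun, and correct for net peptide content, ideally by amino acid analysis. Without HPLC, use fluorescamine or OPA on the supernatant, provided there's a free primary amine. Both react after binding is over, so they can't alter it.

Start with 5 mg in 0.5 mL at pH 7.4, using buffer-washed powder, low-binding tubes and end-over-end mixing at a fixed temperature. Run eight to ten concentrations in triplicate, with powder-free controls for tube losses. Adjust the powder to liquid ratio for roughly 20 to 80% depletion, since small differences are mostly noise. Compare one, two, four and 24 hours at a low and a high concentration to confirm that two hours is enough, and check the pH of your strongest solution, because residual TFA can lower it.

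The bound amount is the concentration drop multiplied by volume and divided by powder mass. Verify it on a few pellets by rinsing briefly, dissolving in dilute acid and assaying the released peptide. Get a nitrogen BET measurement on your lot for the area. Otherwise, report µmol per gram, and give coverage per square metre only as a range.

Fit bound against free equilibrium concentration by nonlinear regression. Langmuir is justified if you reach a clear plateau, have points on both sides of half saturation, see no pattern in the residuals and get the same curve at a second powder loading. It also assumes reversibility, so dilute a loaded sample and check that it returns to the same curve. If it doesn't, report the capacity and call the affinity apparent. If there's no plateau, extend the range or report binding at a stated free concentration.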